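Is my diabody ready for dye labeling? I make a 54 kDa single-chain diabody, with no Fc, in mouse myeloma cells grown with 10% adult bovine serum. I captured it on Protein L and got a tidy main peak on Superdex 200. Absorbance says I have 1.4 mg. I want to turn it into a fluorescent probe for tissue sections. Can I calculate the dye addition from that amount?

Best answer: First find out how much is diabody. Despite the binding charts, Protein L eluates can carry bovine IgG, albumin bound to product, and a bovine kappa species near 50 kDa that would hide inside your peak. All would take up dye.

The evidence is limited to one construct in plasma, and your medium has roughly a tenth as much IgG, so run a bovine IgG ELISA on your eluate. If the level matters, exchange into PBS at pH 7.2, pass it over Protein G and keep the flow-through. IgG sticks, while your Fc-free diabody should pass. Verify its recovery, then repeat size exclusion.

Whatever the ELISA says, silver-stain about 500 ng of each fraction on a nonreducing 8% gel, and compare reduced samples. Disulfide-linked kappa dimers fall to about 25 kDa on reduction, whereas your diabody stays near 54 kDa. Blot for product and albumin too, because unreduced albumin migrates nearby. Pool the cleanest monomer fractions, leave out the dimer shoulder, and measure absorbance again before labeling.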